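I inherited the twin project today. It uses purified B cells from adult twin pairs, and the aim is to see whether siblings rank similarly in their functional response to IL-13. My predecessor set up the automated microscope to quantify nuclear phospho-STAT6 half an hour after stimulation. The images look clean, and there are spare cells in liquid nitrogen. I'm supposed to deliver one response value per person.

What would a bright nucleus tell me? It shows that signaling began. But people vary in a truncated IL-13Rα1 that allows this step while blunting what follows, so matching twins' images could conceal unequal function. I need a later output.

I'll culture everyone's cells for 24 hours, both with IL-13 and without, then count live B cells bearing CD23. Each person's value will be the stimulated percentage minus the unstimulated percentage. Nuclear pSTAT6 becomes my second measurement. With so little donor evidence available, I'll check how far the two actually diverge.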